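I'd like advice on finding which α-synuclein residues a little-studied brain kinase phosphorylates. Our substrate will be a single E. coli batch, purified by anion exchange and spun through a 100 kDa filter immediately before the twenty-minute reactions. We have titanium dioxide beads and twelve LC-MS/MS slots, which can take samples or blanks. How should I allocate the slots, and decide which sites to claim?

Aggregates hiding residues are the familiar worry with this protein, but fresh filtration and short reactions should take care of that.

The harder part is that you want to know what made a modification, using an instrument that tells you only that it is there. With enough sensitivity, material presumed blank often has something on it, and that gets mistaken for product. For you, the presumed blank is the bacterial protein, and the cost would be an exaggerated account of a new kinase's specificity.

Recombinant α-synuclein can give phosphosites with ATP alone, on occasion half the total list, and different ones turn up in different runs. Host phosphorylation, stray kinases and carryover are all unproven explanations. Other groups' results are mixed, so find out what your batch does.

Use four slots for independent substrate-plus-ATP reactions, then four for reactions with kinase, and place four blanks among them. Add β-casein before digestion, and keep digestion, enrichment and searching identical. Integrate each phosphopeptide's peak in all eight samples, whether or not it was identified there, and normalise to the spike. Claim only those sites that rise reproducibly above the four controls.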